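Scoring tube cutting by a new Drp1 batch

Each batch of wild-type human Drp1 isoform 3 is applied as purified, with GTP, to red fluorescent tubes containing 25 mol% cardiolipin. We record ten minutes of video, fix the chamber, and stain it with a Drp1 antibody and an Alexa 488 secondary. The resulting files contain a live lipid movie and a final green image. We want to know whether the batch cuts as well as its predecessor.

Counting cuts is standard, but it misleads when unlabeled Drp1 covers for a damaged fluorescent version. Such probes need binding and lipid-stimulated GTPase tests alone. Findings on labels vary among labs, so verify any you introduce.

1. Note when the dye arrives. Here it follows fixation, so it cannot have affected cutting and no probe testing is needed.
2. Calculate the fraction of tubes severed in the movie, because this reflects unmodified protein.
3. Compare batches at matched radii, because wide tubes resist fission.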